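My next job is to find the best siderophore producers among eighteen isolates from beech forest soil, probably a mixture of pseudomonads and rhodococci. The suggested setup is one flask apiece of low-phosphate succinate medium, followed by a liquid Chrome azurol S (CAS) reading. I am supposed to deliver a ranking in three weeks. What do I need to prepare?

One flask apiece would only tell me who does well on succinate. A rhodococcus can give almost nothing there and plenty on glucose, although a smaller carbon supply could contribute to that gap. A pseudomonad can go the opposite way. I therefore need both substrates, matched for carbon at 20 mM glucose and 30 mM succinate. Spare shaker space can go to 5 mM benzoate.

I also don't want to risk the low phosphate. Rhodococcus erythropolis B7g can lose as much as two-thirds of its yield, and I can't assume mine are exempt. I'll put cells washed three times in saline into M9-type medium with roughly 70 mM phosphate and no added iron.

For readings on days 3, 5 and 9, I'll dilute supernatants and blanks fivefold in water and make sure diluted medium behaves like water with CAS. My titer is five times the concentration obtained from (blank − sample)/blank at 630 nm, using desferrioxamine B standards in that diluted medium.

I'll prepare at least thirty-six flasks and rank the isolates on their best readings.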